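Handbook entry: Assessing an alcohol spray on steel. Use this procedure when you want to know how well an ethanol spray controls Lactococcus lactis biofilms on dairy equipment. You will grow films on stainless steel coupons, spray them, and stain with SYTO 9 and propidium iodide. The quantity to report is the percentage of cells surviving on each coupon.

These percentages come from calling green cells alive. In ethanol-treated Staphylococcus aureus films, however, many are hollow rings, probably damaged, that can look solid by widefield. Findings vary among laboratories, so check your Lactococcus.

1. Image untreated, sprayed and ethanol-killed films at high resolution to reveal empty centers.
2. Plate matching coupons to measure survival independently.
3. Titrate SYTO 9 if healthy films show many rings, since staining may be responsible.
4. Tally rings separately, and class them as damaged when they increase as colonies decline.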